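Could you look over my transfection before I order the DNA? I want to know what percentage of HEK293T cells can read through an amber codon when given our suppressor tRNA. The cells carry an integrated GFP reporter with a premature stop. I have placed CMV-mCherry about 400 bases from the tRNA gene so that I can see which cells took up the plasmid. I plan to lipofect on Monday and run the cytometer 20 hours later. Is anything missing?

Move mCherry to a separate plasmid and co-transfect it. Your tRNA is transcribed by Pol III, and a strong Pol II cassette on the same molecule can cut the readthrough-positive fraction severalfold, possibly below 2% at your endpoint. The red fraction and the brightness of the remaining green cells can both look normal, so you would probably blame the tRNA. Flipping the cassette is unlikely to help, since tandem and convergent layouts both suffer. Check the backbone for mammalian resistance cassettes too.

Pilot the tRNA-only plasmid, your combined design and the two-plasmid mixture at equal copy numbers, balancing mass with promoterless DNA. Add a marker-only well for background, and a combined plasmid with inactive CMV to separate transcription from size.

At 12 and 20 hours, record GFP-positive cells as a percentage of all live cells, separately from their brightness. The evidence for this effect is narrow, so confirm that the mixture matches the tRNA-only plasmid. If you must keep one plasmid, try a weaker promoter and provisionally budget for tenfold fewer positives.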